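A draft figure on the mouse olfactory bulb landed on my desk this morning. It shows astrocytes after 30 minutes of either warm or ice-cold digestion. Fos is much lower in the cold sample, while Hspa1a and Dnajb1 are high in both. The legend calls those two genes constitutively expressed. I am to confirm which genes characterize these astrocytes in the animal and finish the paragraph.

The cold sample also spent half an hour alive in protease, so nothing in this figure represents undisturbed tissue. Lower Fos does not show that every response stopped. Heat shock transcription can continue on ice, and cold can switch on additional genes. I will replace "constitutively expressed" with "of unresolved origin." How much this matters in mouse brain is uncertain, so I should check directly.

I need replicate digests at each temperature containing 10 mM 4-thiouridine, kept dark for the 30 minutes, plus digests without label. If delivery is feasible, I also want mice labeled for 30 minutes whose bulbs are homogenized at once, bearing in mind that injection can itself cause stress.

Iodoacetamide treatment makes the incorporated label read as C in place of T. I will compute conversions per reference T for each gene and flag rates at least five standard deviations above the mean across genes. If these two stand out only in labeled digests, we induced them. If they also stand out in intact mice, they may simply turn over quickly.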